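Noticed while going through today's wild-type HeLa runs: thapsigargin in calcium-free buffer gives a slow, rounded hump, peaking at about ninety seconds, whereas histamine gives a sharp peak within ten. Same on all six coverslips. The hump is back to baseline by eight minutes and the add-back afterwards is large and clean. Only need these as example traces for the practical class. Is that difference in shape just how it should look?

Yes, that is just how it should look. Histamine acts on H1 receptors to generate IP3, which opens ER release channels within seconds and gives a sharp peak. Thapsigargin only blocks the SERCA pumps, so calcium escapes through a slow passive leak while the cell clears it from the cytosol. A rounded hump peaking at about ninety seconds is typical.

The return to baseline reflects the store running empty and calcium being pumped out of the cell, and the large add-back shows store-operated entry working well. Your traces are fine to use.

For the class, plot both on the same axes, with bars marking drug additions and external calcium, and ask the students to explain the difference before you tell them.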